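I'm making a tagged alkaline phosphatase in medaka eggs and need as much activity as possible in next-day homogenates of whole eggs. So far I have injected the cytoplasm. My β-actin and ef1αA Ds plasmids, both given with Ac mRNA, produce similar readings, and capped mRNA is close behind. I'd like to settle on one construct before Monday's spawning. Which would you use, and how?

Use ef1αA, and move the needle to the yolk. Your constructs are equivalent only in the cytoplasm. In yolk, ef1αA alone improves substantially, to about 3.5 times its cytoplasmic activity. Aiming for the cell gets DNA into the embryo, but your homogenate also recovers enzyme made outside it.

On Monday, combine the plasmid at 10 ng/µL with Ac mRNA at 100 ng/µL. Drop one-cell eggs into wells, whichever way up they land, and put 2–4 nL into each yolk. Expect to lose about a third, and inject a quarter more than you normally would.

After one day at 28°C, gather the fluorescent eggs, or all survivors if your tag isn't fluorescent. Any glow should be chiefly in the yolk. Homogenize 40 per 50 µL of buffer without removing the yolk, clear the lysate, and read it against uninjected eggs.

The size of the gain has been little tested beyond luciferase. Before retiring the other constructs, try each at both sites and let phosphatase activity decide.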